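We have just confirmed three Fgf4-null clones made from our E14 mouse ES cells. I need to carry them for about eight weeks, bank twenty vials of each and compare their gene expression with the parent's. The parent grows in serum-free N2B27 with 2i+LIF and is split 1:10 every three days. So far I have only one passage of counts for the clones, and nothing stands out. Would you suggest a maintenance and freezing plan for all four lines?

Put the three mutants in 2i+LIF with 10% fetal bovine serum now, on fibronectin. Retain 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Copying the parental conditions seems safe because MEK is inhibited anyway, yet Fgf4-null cells can slow severely over long periods without serum. One ordinary passage cannot exclude that.

Wash serum out at least one day before the expression experiment so that its signals do not mask the cells' own. The parental stock can stay serum-free, but give the comparison flask matching serum exposure.

For each clone, calculate F as cells recovered divided by cells plated, and never split beyond 1:F. Even with serum, 1:10 may be too thin. If twenty vials require N cells and k passages remain, plate at least N/F^k. Freeze early.

This advice rests on one group's practical experience, so track cumulative doublings for all eight weeks. Should a clone lag, grow it side by side with and without serum before discarding it.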